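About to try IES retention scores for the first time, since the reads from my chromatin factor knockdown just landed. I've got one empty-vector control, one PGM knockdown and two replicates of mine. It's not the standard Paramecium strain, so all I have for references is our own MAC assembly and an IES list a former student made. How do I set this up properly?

I'd use ParTIES with your own MAC assembly, but validate the student's list first, because mismatched coordinates give misleading scores. Confirm that it was made on this assembly version, includes the IES sequences, and places each junction on a TA. Widespread failures usually mean an off-by-one error or the wrong version.

Build the MAC+IES reference with the Insert module, trim adapters, and map each sample separately to both references with identical Bowtie2 settings. Then run MIRET, using the boundary method throughout. The score is IES+ reads divided by the sum of IES+ and IES- reads, and I'd require about 20 informative reads per site.

Run the controls first. The empty vector should sit near zero, while PGM should show retention of nearly all IESs. If the list looks unreliable or incomplete, rebuild it from your PGM reads with MIRAA and MICA. If you do, check sites found only by MIRAA for two IESs a few bases apart, which MICA can merge and reject.

Test each replicate against the empty vector with MIRET's control comparison, and keep IESs with adjusted p below 0.05 in both. With only one control, flag sites already retained there, and confirm a few hits by PCR.

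Old MAC fragments dilute the new MAC signal, so even PGM scores can fall well below one. If your replicates correlate but differ in scale, suspect differences in new MAC enrichment or silencing efficiency, and compare which IESs respond before comparing magnitudes.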